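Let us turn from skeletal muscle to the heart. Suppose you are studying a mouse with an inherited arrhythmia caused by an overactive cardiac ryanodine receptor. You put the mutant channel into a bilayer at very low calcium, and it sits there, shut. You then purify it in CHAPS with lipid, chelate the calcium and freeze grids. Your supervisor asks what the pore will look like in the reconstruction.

You will want to answer that it is closed, but the preparation itself may be an activator. A push too weak to open wild type can open most copies of a sensitized mutant, and resting recordings never test that push. So stimulate both gently in bilayers, perhaps with ATP at low calcium. If the mutant responds far more, be ready for mostly open particles. Then freeze wild type identically and read your fractions against it. The evidence comes from one skeletal muscle mutation, so your cardiac controls must establish the direction of any bias.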